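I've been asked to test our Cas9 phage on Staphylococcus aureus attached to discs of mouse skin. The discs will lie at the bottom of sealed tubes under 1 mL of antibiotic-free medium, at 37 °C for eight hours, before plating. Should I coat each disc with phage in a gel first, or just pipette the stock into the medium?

Skin plus a payload that the bacteria must express makes me think about water. On an exposed mouse back, a small liquid dose is gone in some 15 minutes and may kill nothing detectable, probably because parched cells can't make Cas9 and its guide. Hydrogel is the answer there.

That failure requires the bacteria to dry out, though, and mine will be submerged in a closed tube throughout. A coating would supply no moisture that they lack, and would be another material to validate.

I'll pipette the stock straight into the medium, dose the control tubes equally with non-targeting phage, and compare mean log₁₀ counts at eight hours.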